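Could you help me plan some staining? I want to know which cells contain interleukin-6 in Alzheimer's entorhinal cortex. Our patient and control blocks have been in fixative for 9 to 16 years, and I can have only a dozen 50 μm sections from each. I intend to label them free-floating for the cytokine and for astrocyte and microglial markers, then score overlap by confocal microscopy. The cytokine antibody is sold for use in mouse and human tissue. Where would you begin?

Begin by finding how many primary incubations each antibody needs. In human brain stored this long, some antibodies produce faint labeling, or labeling just at the cut faces, after 72 hours. More rounds improve it across the section and in depth without antigen retrieval or clearing. Accepting the first stain could lead you to call cells negative or discard a useful reagent.

1. Choose pilot sections from your most plentiful block that should contain the cytokine.
2. Put them in PBS under a 30-watt ultraviolet lamp for 18–24 hours. This cuts autofluorescence and makes weak signal easier to see.
3. Test each primary at its regular dilution in PBS with 0.3% Triton X-100 and 2% horse serum, for 72 hours at 4 °C. Wash, apply secondary and image. Any antibody that labels well throughout can stay at one round.
4. For an antibody that performs poorly, run the comparison that matters most. Give one section a single round and its neighbor three, replacing the solution with fresh primary every 72 hours. Keep the dilution unchanged, and wash and apply secondary only after the last round. Process a third section without primary.
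5. Image the surface and mid-depth of each using the same laser power, gain and pinhole. Look for cell profiles that stand out more sharply from the surrounding tissue and are missing from the control. An overall rise in brightness is not enough.
6. Check the chosen schedule on a section from your oldest block before committing the rest, because samples differ too.

Some antibodies that work in mouse fail in this material, and extra rounds have not been shown to rescue those, so identify a backup for the cytokine. Allow nine days and three doses for the longest arm. If it gives clearer cells, use three rounds for that antibody in patients and controls alike. Otherwise, spend your next sections on retrieval or the backup antibody.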